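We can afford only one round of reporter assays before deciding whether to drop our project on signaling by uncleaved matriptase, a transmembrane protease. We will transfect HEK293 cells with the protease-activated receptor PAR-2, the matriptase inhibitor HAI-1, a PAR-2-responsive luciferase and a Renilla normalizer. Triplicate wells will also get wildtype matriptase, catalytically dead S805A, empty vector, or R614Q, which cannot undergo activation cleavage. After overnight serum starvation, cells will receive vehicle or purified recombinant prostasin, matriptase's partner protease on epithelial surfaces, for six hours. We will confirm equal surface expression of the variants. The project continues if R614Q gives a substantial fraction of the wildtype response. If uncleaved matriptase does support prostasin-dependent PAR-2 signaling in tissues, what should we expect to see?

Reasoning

Luciferase relative to Renilla will tell you how much PAR-2 signaling occurred during those six hours. To use that to decide the project, you need added prostasin to work with uncleaved matriptase in these wells the way the two would work in tissue.

Poor delivery of R614Q to the surface could give a false negative, but your expression check covers that. Prostasin might also stimulate PAR-2 without your transfected protease, but empty vector will reveal that background, and S805A will show whether any extra signal needs matriptase's active site. HAI-1 could dampen a weak response, although it is also present in tissue and helps matriptase reach the surface, so including it is reasonable.

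The form of prostasin is the larger concern. In epithelia it is held in the membrane by a GPI anchor, concentrated and oriented beside matriptase. Yours arrives from solution. With wildtype matriptase, brief encounters can suffice, because they trigger cleavage at arginine 614 and leave a fully active enzyme that can activate more matriptase and cut PAR-2. R614Q has no such amplification and only the zymogen's weak intrinsic activity. If it supports signaling in tissue, it plausibly does so within a sustained membrane complex, or by activating prostasin's own precursor. Soluble prostasin may not form that complex and, if already active, bypasses the second role. Your comparison could therefore mainly measure the very cleavage that R614Q was built to lack.

Even if your hypothesis is right, I would expect a clear wildtype response with R614Q at or near S805A and empty vector. I think that is more likely than not, which makes your stopping rule unsafe. Within your one round, add wells cotransfected with full-length, membrane-anchored prostasin for all four conditions, and base the decision on whether R614Q clearly exceeds S805A and empty vector there. A failure with soluble prostasin alone should not end the project.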